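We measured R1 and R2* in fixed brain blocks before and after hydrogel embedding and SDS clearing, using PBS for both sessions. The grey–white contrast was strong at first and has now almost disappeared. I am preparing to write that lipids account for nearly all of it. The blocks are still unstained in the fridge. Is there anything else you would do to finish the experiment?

Scan them at their original size first. Cleared blocks swell, up to roughly three times in volume, and stay enlarged in PBS, so dilution can hide contrast from the material left behind. Leave them in 47.5% thiodiethanol (TDE) until volumes and rates stabilize, confirm that they are back near baseline size, and repeat the maps. Some contrast may come back. Report 1 − C(after)/C(baseline) for both media, where C is the white-minus-grey rate. Recovery is not well established, and TDE itself affects relaxation, so include a vial of it and regard neither figure as purely lipid.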